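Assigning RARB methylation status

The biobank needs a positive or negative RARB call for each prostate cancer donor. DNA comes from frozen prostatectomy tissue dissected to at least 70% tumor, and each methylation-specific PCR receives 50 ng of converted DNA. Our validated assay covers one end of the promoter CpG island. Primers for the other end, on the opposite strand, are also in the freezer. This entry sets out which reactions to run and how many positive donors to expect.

Run the validated assay alone, and expect about as many positive donors as both would find. A second assay adds many detections when tumor templates are so scarce and fragmented that one region or strand can miss the tube, as in low-input urine. Here, 50 ng of mostly tumor DNA supplies thousands of copies of each target, so the assays should largely agree.

1. Confirm tumor content and DNA input for each specimen, because the choice of one assay depends on plentiful template.

2. Include a methylation-independent reference reaction for converted DNA, so that a failed preparation is not recorded as an unmethylated tumor.

3. Run methylated, unmethylated and no-template controls on every plate. These reveal reaction failure, nonspecific amplification and contamination.

4. Call RARB at the validated cutoff, and base the expected yield on that assay's established positive rate. Treating the two assays as independent would overstate the benefit of adding the second.

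5. Reserve the spare primers for questions about regional methylation, since routine use would add work and opportunities for false positives with little likely gain.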